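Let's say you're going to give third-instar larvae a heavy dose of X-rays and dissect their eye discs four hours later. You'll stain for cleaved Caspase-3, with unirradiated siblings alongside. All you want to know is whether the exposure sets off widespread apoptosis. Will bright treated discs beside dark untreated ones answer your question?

Yes, they will. Remember when dark discs should worry you: when you're measuring normal death, which Caspase-3 can miss. Then you'd check your own controls for a cleaved Dcp-1 band ahead of the furrow, bearing in mind that the comparison is informal and not every lab sees one. But today you're asking only about strong induced death, and Caspase-3 detects that well. Missing a little baseline death changes nothing here. So stain both groups together, image them identically, and if the treated discs light up broadly, conclude that your exposure induced apoptosis.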